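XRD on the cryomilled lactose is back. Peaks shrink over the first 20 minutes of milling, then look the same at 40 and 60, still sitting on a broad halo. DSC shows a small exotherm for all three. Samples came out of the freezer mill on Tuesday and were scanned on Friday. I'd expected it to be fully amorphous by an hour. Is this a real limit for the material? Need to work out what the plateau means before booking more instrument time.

My best bet is that the lactose recrystallised between Tuesday and Friday, so I wouldn't call this a material limit yet. Lactose can be fully amorphised by milling, and your halo and exotherm both suggest you got at least partway. The candidates, likeliest first, are:

1. Moisture caused recrystallisation. Cold powder collects condensation, which lowers the glass transition, and surviving crystals act as seeds. Let the vial reach room temperature sealed, open it under dry nitrogen, and store over fresh desiccant.
2. Some powder escaped the impacts. Caking at the vial ends or overfilling leaves a persistent crystalline fraction. Halve the load and dislodge any cake between cycles.
3. The mill has reached a steady state at these settings. Try a different impact rate before a longer run. A magnetically driven impactor can grind less well at top speed, possibly because its stroke is cut short. That may not carry over to amorphisation, but if you are near the maximum, compare about 10 impacts per second by XRD.

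Book one short session. Mill predried lactose for 60 minutes and scan it as soon as it has warmed, in a sealed holder, with DSC the same day. Rescan a portion after three days of your previous storage. Peaks that appear or grow implicate storage, while peaks already at the plateau point to milling.

Check the existing patterns first, since monohydrate peaks near 12.5 and 16.4° 2θ (Cu Kα) would implicate water if you started with anhydrous lactose. If lighter loading, a different rate and longer milling all fail, freeze-drying or spray-drying will give you amorphous material.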